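A hasty reader, seeing bacteria grow on transferrin without their transferrin receptor, would call the receptor unnecessary. Yet the protein probably sheds some iron, which another transporter collects. With more iron chelator in the agar, the mutant fails while normal cells still grow.

Something similar happens with mouse blood stem cells. Inhibitors that lower interferon signalling can curb their expansion in polyvinyl alcohol medium, yet seem inert in albumin medium. Inflammatory cytokines there possibly replace the lost signal, though albumin might simply bind the drug. In both cases, an ordinary culture condition seems to decide whether a substitute is available.

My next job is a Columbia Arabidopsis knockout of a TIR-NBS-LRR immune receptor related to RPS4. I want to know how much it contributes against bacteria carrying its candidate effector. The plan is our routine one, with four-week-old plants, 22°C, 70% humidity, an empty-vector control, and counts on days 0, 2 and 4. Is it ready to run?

Not quite. I'm removing one defence and counting only the final population, under a single condition. Any defence that takes over will shrink the apparent loss. Temperature could act here as chelator or medium does there, and I might discard a real receptor.

I couldn't have deduced which setting matters, but RPS4 gives a precedent. Its Columbia knockout can be as resistant as wild type at 22°C and fully susceptible at 24°C, partly because the resistance gene SNC1 compensates when cooler. Labs disagree about this, and for my receptor it's only a suspicion.

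I'll pilot both 22°C and 24°C, holding light and humidity steady. I won't jump to 28°C, where wild-type resistance can fail too. For each genotype I'll subtract the mean log count with effector from that with empty vector, choose a temperature where wild type stays protected, and repeat any difference independently.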